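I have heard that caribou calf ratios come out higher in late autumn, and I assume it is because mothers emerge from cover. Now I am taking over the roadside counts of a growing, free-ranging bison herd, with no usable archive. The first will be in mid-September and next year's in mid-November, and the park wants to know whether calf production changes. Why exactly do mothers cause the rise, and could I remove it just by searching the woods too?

The detail that matters is that my counts fall in different years as well as 60 days apart. The caribou pattern has the same complication. In Newfoundland, during population growth, later surveys run about 10 calves per 100 cows higher per month, with little or no effect in the later decline. That is an average across herds and years, and it does not trace one herd through autumn.

So I was too quick to blame mothers. Their late return to visible groups is plausible, but late surveys could also have coincided with good calf years or other methods. Searching the woods might therefore fix nothing, and bison may not show the effect at all.

With no archive from which to estimate a slope, I can only try rough allowances, subtracting first 3 and then about 20 calves per 100 cows from November's ratio and allowing for sampling error. That spread could swallow any modest improvement. I will keep the route unchanged and move next year's count to mid-September.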